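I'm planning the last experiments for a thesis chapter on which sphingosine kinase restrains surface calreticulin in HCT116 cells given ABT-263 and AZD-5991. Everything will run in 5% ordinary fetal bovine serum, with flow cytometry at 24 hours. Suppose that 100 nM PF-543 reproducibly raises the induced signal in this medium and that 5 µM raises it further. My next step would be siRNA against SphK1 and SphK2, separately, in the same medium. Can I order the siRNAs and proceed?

A hasty reading would take the larger response at 5 µM as proof that both kinases must be inhibited. That mistake arises when only micromolar PF-543 is tested, since it blocks SphK1 and SphK2 together. The remedy is to try the SphK1-selective dose of 100 nM in ordinary and lipid-depleted serum. In DLD-1 cells in depleted serum, that dose lifts the calreticulin response to your two drugs by some 40%.

In the case you describe, however, 100 nM already works in ordinary serum. Whatever serum lipids might do to the response, they aren't hiding it, and a second medium would not change your next step. SphK1 is the probable target, and your knockdowns are the right way to confirm it.

Transfect control, SphK1 and SphK2 siRNAs, with your normal confirmation of depletion. Give each group vehicle or 100 nM PF-543, with and without the death drugs, and calculate the inhibitor's fold effect over the death drugs alone. Removing the real target should raise induced calreticulin and leave PF-543 little more to do. Order the siRNAs and stay with your present serum.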